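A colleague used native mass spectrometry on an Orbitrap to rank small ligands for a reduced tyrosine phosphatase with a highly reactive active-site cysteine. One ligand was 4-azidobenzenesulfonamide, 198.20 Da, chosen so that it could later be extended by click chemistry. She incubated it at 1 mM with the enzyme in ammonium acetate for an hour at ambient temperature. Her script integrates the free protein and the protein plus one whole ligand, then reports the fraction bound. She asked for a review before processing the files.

The script assumes that this ligand can only bind reversibly. However, a millimolar aryl azide can react covalently with an activated cysteine in that time, without catalyst or alkyne. Neither resulting species falls in her two integration windows, so any reacted enzyme would silently drop out of the calculation.

She should keep the windows at 0 and +198.20 Da, the latter for noncovalent complex, and add two more. One belongs at +170.19 Da, the ligand mass less 28.01 Da of nitrogen, for the sulfenamide. The other belongs at −32.06 Da for protein that has lost sulfur. She should then inspect a denatured aliquot, where noncovalent binding should vanish while covalent changes can persist.

Enzyme given only solvent, and enzyme with its thiol capped beforehand, will test those assignments. If lowering the source energy trades the −32 Da signal for adduct, some adduct is probably fragmenting and its peak undercounts the reaction.

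This behavior has been assigned for only one protein and azide pair. She needs a time course with her own pair before reporting an affinity.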